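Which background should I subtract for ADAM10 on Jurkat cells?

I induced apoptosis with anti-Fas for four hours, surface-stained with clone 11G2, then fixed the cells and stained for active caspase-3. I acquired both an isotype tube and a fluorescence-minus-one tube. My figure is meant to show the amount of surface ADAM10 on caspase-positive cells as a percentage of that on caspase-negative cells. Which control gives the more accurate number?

Neither will give you that number. Apoptotic T cells can turn almost 11G2-negative even while ADAM10-dependent shedding climbs. The likely, though unproven, reason is that exposed phosphatidylserine tucks the epitope against the membrane, which no subtraction repairs.

Restain with an antibody to a different extracellular epitope, validated against surface biotinylation and knockout cells. For each clone, calculate (apoptotic signal − apoptotic background) / (live signal − live background) on cells that exclude viability dye. A far lower 11G2 ratio suggests masking, and similar drops suggest true loss. Your present data show only epitope accessibility.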